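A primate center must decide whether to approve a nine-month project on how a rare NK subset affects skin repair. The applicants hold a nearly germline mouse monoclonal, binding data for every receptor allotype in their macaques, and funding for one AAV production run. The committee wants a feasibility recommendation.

Should failure rates for vectored HIV antibodies decide approval? No. Their heavy mutation correlates with anti-drug responses, so they can exaggerate the risk. Mouse variable domains can support months of depletion.

What should the production run make? It should make AAV9 encoding the original variable domains on rhesus IgG1-LS, with three miR-142 target sites. Grafting would risk affinity.

What should be approved first? Approve an intramuscular pilot in seronegative animals at 3 × 10^12 genome copies/kg without immunosuppression. Because evidence is sparse, require lasting expression and depletion before expanding.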